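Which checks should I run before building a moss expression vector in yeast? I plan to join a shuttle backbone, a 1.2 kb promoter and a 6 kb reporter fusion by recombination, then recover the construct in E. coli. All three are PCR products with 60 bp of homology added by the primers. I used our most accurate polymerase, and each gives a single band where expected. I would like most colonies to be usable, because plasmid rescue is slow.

Check that the homology is really present, particularly on the reporter. Long amplicons can have incomplete ends, and 60 bp missing from 6 kb is a 1% change that your gel cannot resolve. Yeast may then close the backbone without the insert and grow anyway. This can cost you more clones than point mutations do.

Order primers of about 20 nucleotides matching the very outermost bases of each fragment. Use them to re-amplify a dilution of each purified product, alongside a water control and, if you have one, a correctly assembled plasmid. Your original tailed primers are no use here, because they would restore whatever is missing.

If the plasmid amplifies and a fragment does not, remake that fragment from its original template with another polymerase, even a somewhat less accurate one, and retest. PrimeSTAR GXL is a sensible start. If both fail, fix the assay first.

Transform about 50 fmol of each passing piece. A pass proves only that some molecules are complete, and the evidence for this approach is narrow, so check every junction by colony PCR and sequence the rescued vector.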